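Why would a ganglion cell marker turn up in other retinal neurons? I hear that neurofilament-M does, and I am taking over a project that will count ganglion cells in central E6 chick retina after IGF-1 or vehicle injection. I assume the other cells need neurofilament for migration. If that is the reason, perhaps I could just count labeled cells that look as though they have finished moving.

I should separate the observation from my explanation. In central retina at E5–E6, neurofilament-M and RA4 do transiently label cells bearing amacrine, horizontal, bipolar or photoreceptor markers. The idea that all neuronal precursors use these proteins to migrate, and that only long-axon neurons keep them, is just one possible reason. I cannot build a scoring rule on it.

Besides, amacrine and horizontal precursors migrate vitreally too, so a cell that looks settled among ganglion cells need not be one. Any neurofilament-M total I produce will be reported as mixed neuronal precursors and young neurons. Otherwise, a general boost to neurogenesis from IGF-1 could read as a shift toward ganglion cell fate.

For sampling, I will match embryos by Hamburger–Hamilton stage. The day alone is too coarse, as central radial RA4 cells are there at stage 29 and have vanished by stage 31, both within E6. I will take 10 µm sections 50–600 µm from the optic nerve head in every eye.

I will then try Islet1 at 1:50, using Prox1 at 1:5,000 to rule out horizontal cells. This count is of unproven accuracy, so both the IGF-1 and vehicle groups get an AP2α co-stain. If Islet1 and AP2α do not overlap, I carry on, and if they do, I remove the double-positive cells.

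That still leaves the earliest cholinergic amacrine cells. At E6 they lie among ganglion cells and express Islet1, with no Prox1, AP2α or Brn3a. They may be few, but their share is unknown. Using Hu C/D at 1:100 would not let me ignore them, since it is not known whether they express it.

So I will order a choline acetyltransferase antibody as well, and judge IGF-1 by the Islet1-positive cells that are negative for both Prox1 and choline acetyltransferase.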